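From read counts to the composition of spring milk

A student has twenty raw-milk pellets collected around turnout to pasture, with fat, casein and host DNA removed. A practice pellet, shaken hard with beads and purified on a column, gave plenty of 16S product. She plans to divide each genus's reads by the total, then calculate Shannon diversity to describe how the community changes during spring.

Digest before beating, using lysozyme with 100 U mutanolysin for 30 minutes at 37 °C, followed by 10 µL proteinase K at 12.5 mg/mL for 30 minutes at 55 °C. Then heat for 10 minutes at 70 °C and continue with beads and column.

The reason follows from how reads arise. Let genus i have true share aᵢ and DNA recovery eᵢ. Ignoring copy number and PCR bias, its read share is pᵢ = aᵢeᵢ / Σ aⱼeⱼ. Thus p equals a only when all recoveries match. Beads alone tend to leave e low for Staphylococcus and Streptococcus, probably because their walls need enzymatic weakening. Their shares shrink, and in raw milk Shannon diversity, −Σ p ln p, typically falls too. Amplicon yield reflects at best the denominator, hiding the imbalance.

Extra force need not equalize recoveries. She should therefore beat a digested whole-cell mock, including those cocci, Gram-negatives and Corynebacterium, both gently and hard, and select the setting bringing p closest to a. Reports from different labs conflict, so she should also verify the digestion's effect on replicated splits of her milk.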